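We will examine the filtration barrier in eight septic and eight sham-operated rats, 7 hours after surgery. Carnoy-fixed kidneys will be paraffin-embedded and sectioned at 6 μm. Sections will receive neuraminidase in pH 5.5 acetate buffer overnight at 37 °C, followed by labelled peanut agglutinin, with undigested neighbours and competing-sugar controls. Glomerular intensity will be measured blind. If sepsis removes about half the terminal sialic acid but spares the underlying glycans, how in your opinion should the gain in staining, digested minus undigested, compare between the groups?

The digested sections spend a night in warm, mildly acidic buffer, so the subtraction could include an effect of the buffer as well as the enzyme. For that to mislead, the buffer would have to unmask or extract a substantial share of the binding sites. Acid release of sialic acid is normally done near pH 2 and 80 °C, and at pH 5.5 and 37 °C it is very slow. The relevant glycoproteins are held in fixed tissue, and both groups receive the same incubation, so any buffer effect should be small beside the enzymatic unmasking.

The gain should therefore be smaller in septic rats, at roughly half the sham value, provided digestion is complete and the signal is in its linear range. Peanut agglutinin binds Galβ1-3GalNAc when it is free of sialic acid. Sepsis will already have exposed about half the masked sites, making undigested septic glomeruli brighter than sham ones. Because the underlying glycans are spared, neuraminidase should bring both groups to about the same final intensity.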